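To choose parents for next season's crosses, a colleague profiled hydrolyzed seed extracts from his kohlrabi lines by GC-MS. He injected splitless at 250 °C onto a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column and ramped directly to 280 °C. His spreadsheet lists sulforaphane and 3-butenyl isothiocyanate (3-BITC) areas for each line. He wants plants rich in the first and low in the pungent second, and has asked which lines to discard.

The usual approach is to rank lines by the ratio of those areas, but the instrument can turn one compound into the other. Heated sulforaphane yields 3-BITC that looks just like the natural constituent. His inlet could convert over half, and fixing only that would leave further loss during the minutes spent in the column. That loss forms a broad hump that neither spreadsheet entry captures. He should remeasure before discarding anything.

1. Most importantly, sulforaphane must finish eluting at 150 °C. With 1.5 mL/min helium, he should hold 60 °C for 1 minute, heat at 10 °C/min to 150 °C and wait 14 minutes, extending as needed. The run ends with 20 °C/min to 280 °C and 10 minutes there.

2. The inlet belongs at 225 °C with a 20:1 split. The transfer line can stay hot, at 250–290 °C.

3. He should record pure sulforaphane in full scan and view m/z 113 at all retention times. A hump with the 3-BITC spectrum just before the parent peak requires cooler elution. A narrow peak at the normal 3-BITC position requires a higher split or cooler inlet.

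4. With the hump eliminated, the areas should give 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)] below 1%. This test needs the standard, since seeds may supply real 3-BITC.

5. He should calibrate both compounds across the sample range against an internal standard such as 2,6-dimethylphenyl isothiocyanate, using LC-MS/MS for sulforaphane under roughly 25 µg/mL.

6. He can then rank the lines, remembering that the values describe free sulforaphane and exclude protein-bound material and unhydrolyzed glucoraphanin.

Evidence on column breakdown is thin and only qualitative. If he wants faster screening, he should accept a shorter program only when it shows no hump and matches the 150 °C hold in response relative to the internal standard.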